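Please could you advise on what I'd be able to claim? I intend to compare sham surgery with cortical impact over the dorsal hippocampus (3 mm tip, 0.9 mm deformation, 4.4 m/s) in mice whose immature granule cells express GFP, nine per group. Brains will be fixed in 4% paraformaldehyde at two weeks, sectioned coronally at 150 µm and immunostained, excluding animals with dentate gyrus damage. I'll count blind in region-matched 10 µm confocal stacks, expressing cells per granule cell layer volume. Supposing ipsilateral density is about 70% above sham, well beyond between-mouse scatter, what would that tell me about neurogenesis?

The measurement is a ratio, so the comparison depends on whether a unit of granule cell layer means the same thing in injured and sham mice. Fixation shrinkage should largely cancel when brains are processed together. Deformation from the impact would not cancel, because it affects only the injured group.

For shrinkage alone to raise density by 70%, the layer would have to lose about 41% of its volume while retaining all its GFP cells. A 10% loss would raise density by only 11%. Bending the layer does little to its volume, and swelling or dispersion would lower density. A loss of two-fifths should be conspicuous, and animals with dentate damage are being excluded. Residual distortion could therefore shift the estimate modestly but is unlikely to create it. Layer thickness and counts per unit length of subgranular zone, taken from the same images, would document this.

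The other possible difference is how long cells remain GFP-positive. Injury could prolong reporter expression and enlarge the labelled pool without adding neurons. To explain the whole effect, however, the labelling window would need to lengthen by about 70%. A smaller shift is possible, but increased production is the more economical explanation, since cortical impact is known to stimulate dentate progenitors and two weeks allows their progeny to become immature neurons.

The supported claim is that cortical impact increases the density of immature granule cells by about 70% in the sampled ipsilateral dentate gyrus at two weeks, in mice without overt dentate damage. This is reasonably read as increased post-traumatic neurogenesis. It does not separate greater proliferation from better early survival, or establish lasting survival, integration or benefit. BrdU or EdU given during the first week and colocalised with GFP would confirm birth after injury, and a later cohort would show whether the additional neurons persist.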